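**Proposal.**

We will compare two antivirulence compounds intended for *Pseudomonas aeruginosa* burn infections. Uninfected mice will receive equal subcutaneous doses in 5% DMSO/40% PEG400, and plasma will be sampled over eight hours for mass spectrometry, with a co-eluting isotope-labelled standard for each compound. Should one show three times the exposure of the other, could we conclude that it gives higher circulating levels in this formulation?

**Review.** Many readers will worry that PEG suppresses the instrument's signal, but the labelled standards correct for that. I also paused over a supposedly passive ingredient present in every group. Such things can conceal an effect when they share it, as a control RNA insert that suppresses splicing conceals other suppressors.

That requires the vehicle to produce the outcome being scored. In efficacy studies it can: PEG400 inhibits *P. aeruginosa*, and this mixture can lower organ counts and inflammation from a distant site, leaving a deficit that matched controls cannot repair.

These mice have no infection to relieve, and the endpoint is drug concentration. The solvents' therapeutic activity therefore has nothing to mask. A reproducible threefold difference would support the stated conclusion. Keep the formulation, and compare the areas under the concentration curves as usual.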